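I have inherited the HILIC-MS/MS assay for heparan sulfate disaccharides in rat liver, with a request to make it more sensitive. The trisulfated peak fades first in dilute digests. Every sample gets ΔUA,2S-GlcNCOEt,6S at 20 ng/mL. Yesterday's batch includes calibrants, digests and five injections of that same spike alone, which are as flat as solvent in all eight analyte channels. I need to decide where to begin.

Ordinarily I would start with sulfate loss and adducts, although that wastes effort when background from an analogue internal standard sets the detection floor. In that case I would expect signal in spike-only injections, most likely for its nearest relative, ΔUA,2S-GlcNAc,6S. Yesterday's were clean at the working concentration, so ordinary troubleshooting is right.

I will look for desulfated ions and sodium adducts, try gentler source settings and improve desalting if needed. Then I will compare vial types for adsorption, and compare standard added to digest and to solvent for suppression.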